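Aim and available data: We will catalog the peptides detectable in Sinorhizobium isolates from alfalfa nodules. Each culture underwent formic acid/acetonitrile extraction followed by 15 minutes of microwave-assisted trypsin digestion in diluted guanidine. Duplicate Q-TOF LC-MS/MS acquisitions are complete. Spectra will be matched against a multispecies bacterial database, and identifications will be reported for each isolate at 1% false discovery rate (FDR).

Our provisional missed-cleavage limit will be five. Heavily miscleaved peptides can dominate this preparation, and the conventional limit of two could forfeit over half of the attainable identifications.

Digestion will be assessed from raw precursors, since a restricted search conceals whatever it excludes. We will plot neutral mass, M = z × (m/z − 1.0073), for every MS/MS event and record the fraction above 3,000 Da, which should be small after thorough digestion. The mass ceiling will be approximately 6,000 Da, with length and charge bounds covering the observed ions.

Because support for five comes from few species and does not establish an optimum, representative files will be searched at each limit from two to five, with FDR and other parameters unchanged. The series will be extended if yield is still increasing. The lowest limit approaching maximum yield will then be fixed for all isolates.

Added peptides will be reviewed for extra internal cleavage sites and separation from decoy scores, and selected isotope envelopes will be inspected for charge errors. Protein gains will be reported separately. A large peptide gain will prompt work on the digestion protocol.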